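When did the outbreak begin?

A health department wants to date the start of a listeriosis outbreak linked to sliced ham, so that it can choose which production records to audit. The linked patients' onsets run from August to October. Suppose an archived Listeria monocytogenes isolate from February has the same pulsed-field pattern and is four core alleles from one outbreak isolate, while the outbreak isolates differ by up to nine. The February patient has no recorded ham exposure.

Question 1. Does a four-allele distance move the start to February?

No. An unlinked Listeria isolate can be closer to outbreak members than some are to each other. Cutoffs, core genome UPGMA trees and minimum spanning trees can all make it look like a member, which here would add six months to the outbreak.

Question 2. How should its membership be decided?

Judge it by clade. Compare the cases, about fifty plant isolates, unrelated pattern matches and an outgroup of the same sequence type. Run neighbor joining on assembly-based or combined allele calls, ignoring missing loci pairwise, since assembly-free calls alone can fail. Confirm with a whole-genome allele or SNP phylogeny, and revisit the patient's food history.

Question 3. Suppose both trees put February outside the clade and no ham exposure emerges. What should the department do?

A shared upstream supplier remains possible, so the February illness goes to traceback as a separate lead. The department should report August as the earliest outbreak onset and work back from that date to select production records.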